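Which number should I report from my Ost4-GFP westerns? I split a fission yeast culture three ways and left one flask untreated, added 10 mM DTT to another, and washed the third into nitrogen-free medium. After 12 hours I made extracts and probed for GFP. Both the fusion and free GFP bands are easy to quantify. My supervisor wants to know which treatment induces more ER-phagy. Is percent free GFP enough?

**Best answer:** No, because it could put them in the wrong order. Vacuolar proteases release that GFP, and DTT can inhibit them. Reporter that reaches the vacuole but stays intact looks undelivered on your western.

Use readouts that need no digestion:

1. Repeat your three flasks with *fsc1Δ* cells, whose autophagosomes accumulate because fusion with the vacuole is defective.
2. At 12 hours, fix with 1% glutaraldehyde and 4% potassium permanganate for thin-section electron microscopy.
3. In more than 50 consistently chosen cells per condition, count double rings per cell. These are autophagosomes enclosing a membrane ring, presumably ER. Counting every autophagosome would include bulk autophagy.
4. Include *fsc1Δ yep1Δ*. Losing double rings supports specificity only if ordinary autophagosomes remain under that treatment.
5. Image your original strain with Cpy1-mCherry marking vacuoles. Calculate background-corrected vacuolar GFP over whole-cell GFP, minus the untreated value. This estimate is unvalidated and pH-sensitive.

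Rank by the counts and imaging, and report percent free GFP as processing. Evidence for an actual reversal is thin, so check whether your readouts disagree before assuming DTT wins.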